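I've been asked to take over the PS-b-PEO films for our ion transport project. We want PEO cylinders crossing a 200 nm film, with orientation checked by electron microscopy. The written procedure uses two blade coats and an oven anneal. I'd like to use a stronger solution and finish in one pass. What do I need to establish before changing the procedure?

Matching the thickness won't be enough. In PS-b-PMMA on a neutral surface, two blade coats give vertical PMMA cylinders where one equally thick coat gives random ones, even after long annealing. Inverse cylinders instead stand in one coat and lie down in two. I can't tell from that what PEO will do. I'll make a few films each way, verify 200 nm, anneal them together and compare cross-sections. If they match, I'll switch this recipe to one pass. If they consistently differ, I'll lock in whichever count gives cylinders spanning the film.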